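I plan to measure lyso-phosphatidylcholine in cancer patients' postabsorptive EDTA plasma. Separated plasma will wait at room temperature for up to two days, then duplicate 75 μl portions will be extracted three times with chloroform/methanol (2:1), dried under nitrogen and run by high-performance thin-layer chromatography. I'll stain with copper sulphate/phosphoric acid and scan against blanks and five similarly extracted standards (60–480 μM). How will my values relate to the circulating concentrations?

The measurement reflects the lyso-phosphatidylcholine (LPC) present when solvent stops enzyme activity, so the first question is what happens during the wait. Separated plasma still contains lecithin:cholesterol acyltransferase (LCAT), which makes one LPC for each cholesterol it esterifies, and lipoprotein-associated phospholipase A2. Neither needs calcium, so EDTA does not stop them. It does inhibit autotaxin, which consumes LPC, and tissue clearance has ended. LPC therefore accumulates.

Circulating LPC is roughly 200–300 μM, often less in cancer, and its precursor phosphatidylcholine is several times more abundant. LCAT initially turns over roughly 50–100 μM per hour at 37 °C. It is slower at room temperature and tails off, but an average of just 2 μM per hour would add nearly 100 μM in two days. That is comparable to the differences likely to be of interest between patients. Duplicates would share this error, and blanks and standards would not reveal it.

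Two analytical risks are smaller. LPC is polar enough to be partly lost to the aqueous phase, but three extractions and similarly extracted standards should largely compensate. Copper charring also varies with acyl unsaturation, so a standard unlike plasma LPC could shift the scale. That bias should be fairly consistent between samples and can be limited by using a representative standard mixture.

The values will most likely overestimate circulating concentrations, by roughly tens of percent after one to two days and possibly approaching double where starting levels are low. No single correction will work, because waiting times and enzyme activities differ, and a true LPC deficit could be hidden. Blood should be chilled immediately, centrifuged cold, and the plasma extracted or frozen at −80 °C within about an hour. Comparing aliquots extracted at 0, 6, 24 and 48 hours would show how badly any existing samples are affected.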